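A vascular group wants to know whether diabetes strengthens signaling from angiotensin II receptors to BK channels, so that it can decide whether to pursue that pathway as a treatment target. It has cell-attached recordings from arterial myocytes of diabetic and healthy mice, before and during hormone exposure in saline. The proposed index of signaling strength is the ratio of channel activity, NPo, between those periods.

Consider what generates that ratio. At steady voltage, use the simple model NPo = A(c) × (1 − f), where A increases with cytosolic calcium c, and f is the fractional inhibition caused by the hormone.

Angiotensin moves calcium from c0 to c1, giving R = [A(c1)/A(c0)] × (1 − f). A doubling of A therefore cancels 50% inhibition. Moreover, a difference between groups could reflect calcium handling alone, and the nearly zero resting denominator makes R unstable.

To isolate f, we need c1 to equal c0, A to be measurable, and the pathway to remain functional. Removing calcium meets the first condition, fails the second, and may fail the third, because cytosolic phospholipase A2 requires calcium. Holding calcium high can meet all three.

Therefore, record again with 1 µM ionomycin and 1.8 mM bath calcium, reach a plateau, and add angiotensin while ionomycin remains. The A terms cancel, leaving f = 1 − NPo(both agents)/NPo(ionomycin).

In both groups, verify constant calcium by imaging, steady voltage by unitary amplitude, and minimal rundown with vehicle. Then compare f, remembering that it describes inhibition at imposed high calcium.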